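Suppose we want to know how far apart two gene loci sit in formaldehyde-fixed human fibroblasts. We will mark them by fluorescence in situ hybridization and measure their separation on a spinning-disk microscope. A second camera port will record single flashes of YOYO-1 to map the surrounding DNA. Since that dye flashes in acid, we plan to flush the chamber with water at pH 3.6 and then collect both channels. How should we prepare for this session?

The step to change is the flush. Formaldehyde does not lock a nucleus at its size. Fixed HeLa nuclei moved straight into that water lose about 40% of their volume within ten minutes, and any instrument looking at a shrunken nucleus will report shortened distances.

Slow acidification distorts much less. So seal your stained cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Give the enzyme three to five hours, while a parallel chamber shows you the pH approaching 3.7. You should also get denser localizations, though that may be because the enzyme removes oxygen.

Now, this protection is established for HeLa at confocal resolution, so hybridized fibroblasts call for a check. Pulse some with 10 µM EdU for 12 minutes, and attach a spectrally separate dye after fixation. Compare volume and nearest-neighbor focus spacing in confocal stacks of the same nuclei, in PBS and after acidification. Expect to miss about a tenth of the foci afterward, which stretches spacing and can conceal contraction. Acidify slowly, and make that comparison before quoting locus distances.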